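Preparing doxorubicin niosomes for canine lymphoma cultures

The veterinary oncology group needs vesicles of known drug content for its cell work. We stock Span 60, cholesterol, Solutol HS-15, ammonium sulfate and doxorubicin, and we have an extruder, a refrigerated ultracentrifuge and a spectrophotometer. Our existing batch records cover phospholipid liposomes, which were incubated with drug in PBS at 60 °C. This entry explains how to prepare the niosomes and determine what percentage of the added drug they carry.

Load these niosomes at room temperature with pH 9 Tris outside. These two departures from the liposome recipe matter most.

1. Combine Span 60, cholesterol and Solutol at 55:35:10 by moles. More cholesterol can reduce uptake.
2. Hydrate in 120 mM ammonium sulfate, which supplies the gradient that draws drug inward. Stronger solutions can enlarge vesicles without improving loading.
3. Sonicate and extrude now, because sizing loaded vesicles can spill their contents.
4. Just before loading, exchange into 0.1 M Tris, pH 9.0, even from PBS. Staying in PBS roughly halves entrapment. The likely reason is that doxorubicin crosses membranes uncharged, and that fraction, approximately 1/(1 + 10^(8.2 − pH)), increases with pH.
5. Add one volume of 1 mg/mL doxorubicin in saline to nine volumes of vesicles. Start near 1:10 drug to membrane mass, although this ratio has not been optimized.
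6. Keep the mixture dark and unheated for about an hour, without needing to stir. These membranes already admit drug, and warming appears to drain their gradient. Sample at 15, 30 and 60 minutes, because uptake can peak and decline.
7. Save some of each sample whole, and promptly pellet the remainder at 4 °C to separate free drug. Dilute suspension and supernatant equally in 1:1 isopropanol and Tris, then read at 482 nm against matched standards.
8. Calculate percent entrapment as 100 × (1 − supernatant concentration/total concentration). Expect a third or more to remain free in many batches, and remove it before dosing cells.
9. Include vesicles with Tris inside and outside, because substantial uptake needs no gradient. Also spin drug without vesicles and compare total drug before and after loading, because alkali can precipitate or degrade it.

The supporting evidence is limited and does not separate buffer identity from pH. Check the conditions on a split batch, especially after changing drug or surfactant. Rigid phospholipid liposomes generally still require heat.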